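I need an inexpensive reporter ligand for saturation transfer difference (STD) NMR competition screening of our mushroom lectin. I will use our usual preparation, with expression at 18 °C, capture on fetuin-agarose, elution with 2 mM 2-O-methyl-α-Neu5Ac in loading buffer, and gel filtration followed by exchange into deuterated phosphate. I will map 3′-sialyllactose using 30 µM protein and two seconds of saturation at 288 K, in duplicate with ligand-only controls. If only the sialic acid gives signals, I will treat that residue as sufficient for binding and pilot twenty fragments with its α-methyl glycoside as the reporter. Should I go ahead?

The weak step could be the jump from an epitope map to sufficiency. STD reports which protons sit near the protein, so signals confined to sialic acid would not by themselves show that it binds once the lactose is gone. However, my purification already tests that. The 2-O-methyl-α-Neu5Ac I elute with is the proposed reporter, and at only 2 mM, in otherwise unchanged buffer, it displaces the lectin from a multivalent fetuin surface. That is good evidence that it occupies the relevant site at concentrations convenient for NMR.

Could leftover eluent fill the sites before I add sialyllactose? It starts in large excess, but gel filtration followed by buffer exchange should remove nearly all of a small, reversibly bound sugar. To survive both it would have to dissociate very slowly, which would also make it a poor STD reporter, and I think that unlikely for a monosaccharide on a lectin. The opposite worry, that it binds too weakly to give a signal, sits badly with its success as an eluent.

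Two seconds of saturation at 288 K could let spin diffusion and relaxation differences blur the relative intensities. A build-up series would matter for a quantitative map, but I only need to see which residues respond, and the choice of reporter has independent support. Protein at 30 µM should be ample, and the ligand-only controls will expose direct irradiation. Very weak fragments may struggle to displace the reporter, though finding out how well competition works is the purpose of a pilot this small.

I will go ahead as planned, and if the signals are confined to sialic acid, I will screen the twenty fragments against the α-methyl glycoside.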